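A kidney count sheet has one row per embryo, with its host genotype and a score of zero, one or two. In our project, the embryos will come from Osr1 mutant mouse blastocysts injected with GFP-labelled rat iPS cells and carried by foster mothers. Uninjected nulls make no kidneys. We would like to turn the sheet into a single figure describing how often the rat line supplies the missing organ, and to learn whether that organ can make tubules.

Consider what must happen for a rescue to reach the sheet. Let c be the percentage of rat cells in an embryo's tail.

First, a kidney must form. Rat cells enter mouse kidneys inefficiently, so c must exceed a threshold T, roughly 30–40%.

Second, the embryo must be alive at collection. Embryos with c that high seem not to outlive E14.5.

For collection on day d, it follows that:

Observed rescue ≈ (fraction of live null chimeras above T on day d) × (rescue rate above T).

The second factor describes what the cells can do. The first falls towards zero after E14.5, so a late count can read zero even for a capable line. Each step follows from this product.

1. Protect the first factor by collecting at E13.5, eleven days after transfer into E2.5 recipients. E14.5 allows no margin. Record viability, genotype and kidney number throughout, since non-null chimeras can also lack kidneys.
2. Obtain c by flow cytometry of dissociated tail, which tracks kidney contribution as lung does not. Verify this in non-nulls, where complementation has not enriched donor cells.
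3. Locate T by plotting kidney number against c for each genotype. Bracket it between the lowest null with kidneys and the highest without.
4. Isolate the second factor by reporting nulls with kidneys over live null chimeras on each side of T. If none approaches 30–40%, absent kidneys settle nothing.
5. Replace the lost developmental time with five to seven days on filters in DMEM with 10% serum, then stain for WT1, PAX2 and LTL.
6. Establish origin by species-specific RT-qPCR normalised to mouse Gapdh. Mouse Six2 and Ret should be low against non-null chimeras, while stromal Foxd1 remains.

Both starting premises are approximate and rest on few embryos, so estimate T afresh for your line. Nothing here establishes renal function.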